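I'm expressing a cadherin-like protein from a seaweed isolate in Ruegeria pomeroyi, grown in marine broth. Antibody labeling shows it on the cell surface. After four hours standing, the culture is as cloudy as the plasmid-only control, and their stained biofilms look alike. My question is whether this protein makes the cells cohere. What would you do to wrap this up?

I would test how readily they come apart, since attachments needing close contact can escape both assays.

Bring each strain to OD600 0.5 and centrifuge 5 mL for five minutes at 3,200 × g. Move the tubes straight onto a 33 rpm roller, with pellets intact under their supernatant. Sample the top for OD600 six times over two hours. Few proteins have been tested this way, so pilot the timing with your control.

Do this on three separate days and compare integrated OD curves. Slower clouding suggests stronger cohesion, though it doesn't prove direct binding.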